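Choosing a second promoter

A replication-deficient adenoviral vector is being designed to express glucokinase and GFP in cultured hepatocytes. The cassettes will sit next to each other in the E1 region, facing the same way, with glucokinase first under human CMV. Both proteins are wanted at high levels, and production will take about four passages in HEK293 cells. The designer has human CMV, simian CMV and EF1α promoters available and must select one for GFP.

The customary choice is simian CMV, to avoid an exact repeat, but sharing only about 61% identity with human CMV does not prevent recombination. Short conserved stretches are probably enough. Glucokinase could all but vanish within three passages, leaving a virus that still grows and glows green. Choose the unrelated EF1α promoter, even if expression is lower, and give the cassettes different polyadenylation signals. Because few constructs have been examined, digest DNA from the final purified virus alongside its plasmid, and confirm that the glucokinase fragment keeps its strength relative to the backbone bands.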